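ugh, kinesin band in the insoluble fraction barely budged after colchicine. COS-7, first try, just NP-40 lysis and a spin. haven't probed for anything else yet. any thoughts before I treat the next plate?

Most likely your lysis depolymerised the microtubules in both samples, as cold, ordinary NP-40 buffer will.

1. Probe the existing fractions for tubulin first. Little in the untreated pellet means lysis is the problem, while plenty in both suggests insufficient colchicine.
2. Next time, extract on the dish for three minutes at 37°C in PHEM with 0.5% NP-40 and 10% glycerol. Add 1 to 2 mM AMP-PNP to hold kinesin on, bearing in mind that this also drives extra binding.
3. If tubulin survives treatment, try 10 µM colchicine for two to three hours.

Most kinesin-1 is soluble anyway, so expect a small bound pool. If tubulin shifts and kinesin still doesn't, your band is probably cargo-bound or trapped in debris.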